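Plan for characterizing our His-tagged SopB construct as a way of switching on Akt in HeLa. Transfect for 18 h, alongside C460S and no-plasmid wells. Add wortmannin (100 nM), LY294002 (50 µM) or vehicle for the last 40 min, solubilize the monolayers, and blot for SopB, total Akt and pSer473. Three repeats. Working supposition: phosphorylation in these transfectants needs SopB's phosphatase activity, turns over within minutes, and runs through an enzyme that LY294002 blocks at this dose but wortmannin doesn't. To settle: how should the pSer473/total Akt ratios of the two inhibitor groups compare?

Since the phosphate turns over within minutes, 40 minutes of inhibition is ample to clear the signal accumulated overnight, so the blot should report ongoing activity. What remains is whether the expression system or the reagents could disturb that comparison.

Eighteen hours of tagged SopB could give different localization or inhibitor sensitivity from a brief pulse delivered by Salmonella. That would matter if you extrapolated to infection, but you are characterizing the construct, and your supposition already concerns these transfectants. Any toxicity from the lipid reagent or prolonged expression is also shared by both groups before the drugs go on.

The inhibitors have other properties worth considering. Wortmannin decays in medium, but it binds PI3K covalently and quickly, so a fresh 100 nM dose holds over this interval. LY294002 at 50 µM also inhibits mTOR and CK2, so its effect won't identify the responsible enzyme, although that only reinforces the expected drop. DMSO at a matched fraction of a percent should do little. Because LY294002 is reversible, a long, warm, drug-free wash could let phosphorylation rebound, but prompt lysis with the usual cold handling or hot SDS prevents this.

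Finally, serum and attachment support ordinary PI3K signalling, including in untransfected cells, and wortmannin will remove that share of the signal. It would hide the difference only if SopB contributed very little above background, which is unlikely for an active, overexpressed construct and will be apparent from your C460S and no-plasmid wells.

You should see a clearly higher pSer473/total Akt ratio with wortmannin than with LY294002. The wortmannin group should stay near the SopB vehicle value, less any basal PI3K contribution, while the LY294002 group should fall to around or below the control baseline. SopB and total Akt levels should be essentially the same in both.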